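**ROCK inhibitor alone is not enough**

Single human pluripotent cells embedded sparsely in Matrigel with Essential 8 (E8) and IWP2 die despite the ROCK inhibitor Y-27632. Relying on it alone can cost you the culture or make a healthy line look poor at cloning. Adding 1% serum albumin alongside it raises survival to about the level that the commercial supplement CloneR gives. Results differ between labs, so start with albumin plus Y-27632 and check the benefit in your own line.

E8 contains no albumin, and why adding it helps is unknown. Albumin may limit oxidative damage or carry lipids, or the benefit may come from other factors bound to it.

**Seeding the cells**

1. For 10 mL of seeding medium, dissolve 100 mg human serum albumin in complete E8 (1% weight per volume) and filter-sterilise. Add 10 µL each of 10 mM Y-27632 and 2 mM IWP2, giving 10 µM and 2 µM. You can replace both albumin and Y-27632 with 10% CloneR.
2. Resuspend the cells in this medium and mix with an equal volume of Matrigel, such as 100 µL of each. Use 3,000 cells per 35 mm dish for counting, or 20,000 to establish a culture.
3. Let the gel set at 37°C for 30–60 minutes, then add 3 mL of seeding medium.
4. Keep IWP2 throughout to maintain colony shape and suppress mesodermal differentiation. For colony counts, keep all supplements for five days. For routine culture, removing only the albumin or CloneR after 24 hours is workable, but not shown to be better.
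5. Count colonies on day 5, or passage every 4–6 days. Percentage cloning efficiency is 100 × colonies / cells seeded.

**How far it holds**

The benefit applies to human formative pluripotent stem cell-like cells (hfPSC-LCs) at 3,000 cells per dish with five days of supplements. It may depend on the cells, IWP2 or the Matrigel lot. Check before relying on it at higher densities or in cells fresh from flat culture. Y-27632 alone remains the usual choice for routine flat culture.

**What to do**

Anyone setting this up should seed triplicate dishes of 3,000 cells with Y-27632 and IWP2, with and without albumin, and compare colonies on day 5. Omit albumin if both do well, and if both do poorly, try CloneR and review dissociation, density and Matrigel lot.

By default, seed with 1% human serum albumin plus 10 µM Y-27632.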